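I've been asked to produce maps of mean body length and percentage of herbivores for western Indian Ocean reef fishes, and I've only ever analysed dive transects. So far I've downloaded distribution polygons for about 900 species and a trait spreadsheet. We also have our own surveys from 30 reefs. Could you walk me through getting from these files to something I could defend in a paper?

The standard approach is to overlay the polygons on a grid, list the species in each cell and summarise their traits. Each cell is like a transect without counts, so you will be mapping the mean length of species and the percentage of species that are herbivores. Your surveys provide the independent test.

Start by matching names across all three files using WoRMS or Eschmeyer's Catalog of Fishes. Choose one length measure, usually maximum total length, and fill gaps from FishBase. Define herbivory in advance, including how you treat detritivores and parrotfishes. Check for missing families too, because polygon sets can cover some groups much better than others and bias your percentage.

In R, use sf and terra to build an equal-area grid of about 50 km, keeping cells that contain reef according to the Allen Coral Atlas or UNEP-WCMC layer. Count a species as present where its polygon overlaps reef in the cell, and exclude species living only below your depths of interest. Weight species equally, since rough regional abundance estimates can let the wrong species dominate a cell. Calculate geometric mean length, herbivore percentage and richness, flagging cells where under about 80% of species have trait data.

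Next, calculate the same metrics from your 30 reefs' species lists, using the spreadsheet lengths. For this comparison, restrict the map to families your divers counted. Report correlation, bias and average error, pooling reefs that share a cell. Then repeat with survey values weighted by counts to see whether the maps also reflect individuals. They may do so if abundance is unrelated to length and diet, so plot log counts against both within each reef. Weaker agreement is likely here, since small schooling fishes often dominate counts and fishing changes numbers and sizes long before it changes ranges.

For the paper, show that the patterns survive 100 and 200 km cells, a stricter herbivore definition and removal of sharks and rays. Allow for spatial autocorrelation in any environmental tests. Fairly flat maps are plausible because many species span the region.

Before starting, confirm that whoever asked wants species composition. If they mean observed sizes or herbivore biomass, map your 30 reefs as points and seek more surveys through CORDIO or MERMAID before modelling regionally.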